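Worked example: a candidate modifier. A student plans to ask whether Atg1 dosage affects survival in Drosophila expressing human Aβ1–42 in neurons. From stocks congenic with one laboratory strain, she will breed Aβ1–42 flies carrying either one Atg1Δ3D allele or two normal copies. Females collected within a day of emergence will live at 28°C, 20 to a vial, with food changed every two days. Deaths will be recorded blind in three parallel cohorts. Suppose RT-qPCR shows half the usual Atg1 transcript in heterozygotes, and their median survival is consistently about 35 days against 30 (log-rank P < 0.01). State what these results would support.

Consider what one of these females experiences. She emerges, may mate before collection, and joins nineteen others at 28°C. The warmth speeds her ageing while Aβ1–42 accumulates in her neurons. Every two days she is tipped onto fresh food, a disturbance lasting seconds. Because Atg1 initiates autophagy, starvation during handling could make its dosage matter for reasons unrelated to Aβ. However, that would take hours without food, and both genotypes get the same brief transfers. She spends her adult life fed, expressing the peptide and, if heterozygous, making half the usual Atg1 transcript, which is the state you want to test.

Could she simply have inherited a longer-lived background along with the allele? Unrelated stocks can easily differ by five days, but these are congenic with one strain. A residual variant, perhaps near Atg1, would have to extend life by about 17% in a single copy. That is possible, but much less likely than an effect of the mutation whose expression change has been measured.

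Inside her neurons, half the transcript need not mean half the autophagy. It is plausible that she benefits from sending less material into lysosomes already burdened by Aβ, but neither her transcript level nor her age at death measures that traffic.

The results would therefore support Atg1 as a dosage-sensitive modifier of survival in this model: losing one copy extends the median life of Aβ1–42 females by about five days at 28°C. The design is sound for that conclusion. If the student later wants to claim protection specific to Aβ, she should compare the same two genotypes without the peptide, and attributing the benefit to reduced autophagy would need a measure of flux.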